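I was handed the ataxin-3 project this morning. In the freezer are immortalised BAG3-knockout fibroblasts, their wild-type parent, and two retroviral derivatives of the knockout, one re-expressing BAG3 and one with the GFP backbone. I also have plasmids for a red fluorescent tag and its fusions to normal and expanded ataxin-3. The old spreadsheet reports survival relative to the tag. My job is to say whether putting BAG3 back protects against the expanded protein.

Each viability reading will come from cells that have endured the reagent, the burden of making a foreign protein, and whatever that particular protein does. Without BAG3, the burden alone might kill. The spreadsheet would divide that loss away, and I could miss both a fragile knockout and a working rescue. Even if the original knockout tolerates the tag, its GFP-carrying derivative may not.

So this is my plan.

1. I will give all four lines four treatments: reagent without DNA, tag, normal fusion and expanded fusion. The parent and untransduced knockout will help me distinguish gene loss from vector effects.

2. I will read dye exclusion on the cytometer, including a 48-hour point. Transfected samples get a red-positive gate, and no-DNA samples get only the other gates. I will repeat the analysis with matching gates to see whether the answer changes.

3. I will look over the raw no-DNA values for unequal reagent sensitivity. Then comes the essential calculation, V(construct) / V(no DNA), using viable fractions from the same line. Both controls get scored too.

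4. Only if the tag scores about one in every line will I use it as the reference, since it better matches the transfected population. Otherwise I will keep the no-DNA reference and put the controls beside the main result.

5. I will split the total using V(expanded) / V(no DNA) = [V(expanded) / V(tag)] × [V(tag) / V(no DNA)]. If the first factor matches between lines, I must examine the second before saying BAG3 does nothing.

Should BAG3 remove toxicity from the controls, I will suggest that it protects against expression stress in general. To blame the expansion, I need the expanded fusion to do worse than the normal one.

The basis for this concern is a single gene in fibroblasts, with GFP load unresolved from other effects of transduction. My plates will have to show how much it matters here.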